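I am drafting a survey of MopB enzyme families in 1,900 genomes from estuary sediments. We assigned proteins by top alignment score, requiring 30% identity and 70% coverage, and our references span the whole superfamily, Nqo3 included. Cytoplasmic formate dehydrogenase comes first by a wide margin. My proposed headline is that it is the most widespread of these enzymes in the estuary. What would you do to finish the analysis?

Hold the headline, because a substantial part of that leading category may be Nqo3/NuoG. This complex I subunit resembles formate dehydrogenase over much of its length, and losing the metal ligand costs it almost nothing in score. It can therefore match the enzyme better than it matches your Nqo3 references.

The decisive job is to read the ligand position in all candidates, including the highest scorers. Translate complete genes from nucleotide hits with selenocysteine preserved, then align them alongside known enzymes and known Nqo3 proteins. Use a structure to identify the residue that binds molybdenum or tungsten, since iron-sulfur cysteines occur in both groups. Accept cysteine or selenocysteine, reject sound alignments with neither, and set doubtful ones aside. Cross-check with a phylogeny and gene context, where neighboring complex I genes point to NuoG.

Next, divide the number of genomes with an accepted copy by 1,900, with and without the doubtful cases. State the share of hits rejected and redo the ranking. Meanwhile, write "formate dehydrogenase-like homologs", as your present count is only an upper bound on detected carriers.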